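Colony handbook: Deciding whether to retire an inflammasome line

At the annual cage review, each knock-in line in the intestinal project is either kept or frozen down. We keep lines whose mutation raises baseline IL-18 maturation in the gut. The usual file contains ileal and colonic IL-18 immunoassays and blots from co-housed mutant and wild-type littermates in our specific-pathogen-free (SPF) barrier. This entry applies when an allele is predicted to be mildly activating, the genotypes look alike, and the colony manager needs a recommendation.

Do not retire a line as unaffected on this file. Normal gut microbes induce enough IL-18 to cover a small genetic contribution, and sharing a cage only makes that background equal. The deciding comparison is in germ-free mice, where wild-type IL-18 can fall close to zero while the mutant's persists.

1. Measure serum IL-18 in the current colony, because blood can reveal a difference despite SPF housing and help justify the expense.
2. Ask the gnotobiotic facility to transfer heterozygous embryos into germ-free foster mothers. Reserve several months, including breeding. Antibiotics leave microbes behind and are an untested substitute.
3. Intercross the germ-free heterozygotes for homozygous and wild-type littermates. Hold them in isolators until harvest and verify sterility by culture and 16S PCR, since contamination could restore the background.
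4. Set up both genotypes under both housing conditions, matched for age and sex, with numbers based on pilot variance. The SPF groups are essential because rederivation could erase a phenotype that requires microbial ligands.
5. Take serum, then flush, weigh and snap-freeze whole ileum and colon. Isolated epithelium may show only precursor.
6. Assay all four groups together to avoid batch differences, normalizing to tissue weight or total protein. Confirm that germ-free wild types fall far below SPF wild types.
7. Blot one mouse per lane. Require a stronger mature 18 kDa band in mutants, because extra 24 kDa precursor can also raise an immunoassay reading.
8. For each segment, subtract the SPF mutant-minus-wild-type difference from the germ-free one. This genotype-by-housing interaction tests for masking.

Keep the line if mutants show increased cleavage. If rederivation is unaffordable, archive it as "unresolved." Support for this procedure is narrow and masking remains the likely explanation, so check steps 6 and 8 for every line. Cleavage alone does not establish disease, cellular source or caspase-1 dependence.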